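Sorting Legionella's exported proteins by their need for the adaptor IcmS is usually done with a strain that lacks it. At the customary harvest time, that strain also degrades DotL, a central part of the export machine. Proteins that need only the machine can then be misfiled as needing the adaptor.

Sorting HIV antibodies has a matching hazard. A mutation that covers an exposed envelope patch with a sugar also defeats antibodies to the site next door. These are then listed as recognizing the patch, and their real target is overlooked.

Either list grows too long because the sorting tool disables something extra.

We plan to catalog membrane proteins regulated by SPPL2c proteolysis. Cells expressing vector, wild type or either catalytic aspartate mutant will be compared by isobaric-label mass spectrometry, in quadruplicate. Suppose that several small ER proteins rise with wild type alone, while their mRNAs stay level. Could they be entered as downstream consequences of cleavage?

Our sorting tools are the aspartate mutants, and the counterpart of DotL or the neighboring site is partner binding. Either mutation can release a protein that SPPL2c protects without cutting. How often this happens is unknown, but any such partner would be wrongly cataloged as cleavage-dependent, even with both mutants agreeing. Handle these hits as follows.

1. Record them provisionally as "requires the catalytic aspartates".
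2. Obtain a PAL-motif mutant that retains both aspartates, is expressed and localized normally, and fails to cleave a known substrate.
3. Retest each hit with the full panel, measuring abundance and co-immunoprecipitation corrected for target recovery.
4. Enter "cleavage not required" if any inactive mutant preserves the rise.
5. If none does, enter "proteolysis favored" where binding persists, and "unresolved" where binding is also lost.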